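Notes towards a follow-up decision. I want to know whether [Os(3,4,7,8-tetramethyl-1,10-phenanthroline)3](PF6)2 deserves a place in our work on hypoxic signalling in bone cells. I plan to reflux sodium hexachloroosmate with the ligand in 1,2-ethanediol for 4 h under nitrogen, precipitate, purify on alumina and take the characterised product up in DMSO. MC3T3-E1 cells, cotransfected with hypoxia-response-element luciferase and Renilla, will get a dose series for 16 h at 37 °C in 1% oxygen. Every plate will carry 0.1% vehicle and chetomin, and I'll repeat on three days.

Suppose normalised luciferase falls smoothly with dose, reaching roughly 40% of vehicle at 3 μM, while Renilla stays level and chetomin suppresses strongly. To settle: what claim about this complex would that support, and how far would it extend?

I first ask what the Renilla ratio might fail to cancel. The complex is coloured, and the two luciferases emit at different wavelengths. But at 3 μM over a few millimetres, I estimate an absorbance of roughly 0.02 at most, with Renilla's blue light affected more. That cannot produce a 60% firefly loss.

Direct inhibition of firefly luciferase wouldn't cancel either, and chetomin wouldn't reveal it. Still, this bulky dication bears little resemblance to the usual flat, luciferin-like inhibitors, and medium removal and lysis should leave well under the dosing concentration. I think it unlikely, and spiking vehicle lysate would check it cheaply. General toxicity also fits poorly, since damage sufficient to cause this drop should move Renilla too.

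I would claim that the complex suppresses HRE-driven reporter expression in MC3T3-E1 cells over 16 h at 1% oxygen, by about 60% at 3 μM, without a general loss of expression. That earns it a follow-up. It doesn't establish binding to HIF or chetomin's mechanism, since an indirect route such as reduced oxygen consumption could look the same, and it doesn't yet extend to bone function. I would next measure endogenous Vegfa and Slc2a1 transcripts and HIF-1α protein.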